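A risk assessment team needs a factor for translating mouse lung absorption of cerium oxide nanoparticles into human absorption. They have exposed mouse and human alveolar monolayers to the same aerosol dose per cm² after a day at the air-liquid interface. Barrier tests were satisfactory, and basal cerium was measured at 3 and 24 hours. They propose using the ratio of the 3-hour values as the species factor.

A particle counted in basal medium has crossed the liquid above the cells as well as the cells and their support. The proposed ratio reflects the epithelia only if that first stage is comparable or negligible. Yet cultures make this liquid themselves, and after a day its depth can differ severalfold.

One microlitre spread over one cm² stands 10 µm high. A volume V in µL on an area A in cm² therefore has depth h = 10V/A. Nebulization adds a depth n, giving H = h + n. A dose D in ng/cm² then occupies H/10 µL per cm², so its starting concentration is C = 10D/H in µg/mL.

At equal dose, tripling H thus cuts concentration to a third and triples the distance from surface to cells. Both changes can delay arrival. The procedure follows from this.

1. Reserve about ten inserts per line, untouched by assays that add apical liquid. Remove medium consistently and note the time. With 3 µm pores, gently scrape away cells growing underneath.
2. At exposure time, pipette off their liquid without rinsing, and calculate the mean and standard deviation of h. Below about 10 µm, use confocal imaging or state an upper bound.
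3. Measure the nebulized volume, convert it to n, and compare H and C.
4. Pilot several doses, since high C may encourage agglomeration. Select a quantifiable one where the fraction crossing is dose-independent in both lines.
5. Expose, then immediately wash undersides and replace plates to remove stray aerosol.
6. Early and late, assay surface liquid (two rinses), cells and basal medium separately. Check the total against empty wells, allowing for losses of around a quarter.
7. If the deeper culture holds cerium apically and later catches up, equalize H, recheck integrity and repeat.

The last step matters because depth has not been proven to cause such lags. No validated formula corrects the ratio, so withhold the species factor until this test is done.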